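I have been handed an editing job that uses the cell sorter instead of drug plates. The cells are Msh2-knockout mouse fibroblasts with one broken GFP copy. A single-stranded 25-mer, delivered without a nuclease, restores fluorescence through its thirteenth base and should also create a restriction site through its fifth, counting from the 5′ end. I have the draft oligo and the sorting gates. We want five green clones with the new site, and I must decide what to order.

I should order three phosphorothioate linkages at 5–6, 6–7 and 7–8, with ordinary DNA at base 5, a locked nucleic acid at base 13, and phosphodiesters elsewhere.

My reasoning is that the sorter, like a drug, sees only the central edit. After annealing, an endonuclease apparently clips off the 5′ arm, so a plain oligo would give me mostly green cells without the site. My habit is to protect the ends, but a cut between my two changes would release the protected tip along with base 5. Nor should I slide the block towards the centre, since that exposes the bonds next to the base I want to keep.

The evidence is limited to one reporter and one position, so I will run a plain oligo alongside. For each, I will multiply green clones per input cell by the fraction sequenced as doubly edited. The extra mismatch costs yield, so I will transfect plenty. If retention reaches 70%, ten clones give me a 95% chance of five.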